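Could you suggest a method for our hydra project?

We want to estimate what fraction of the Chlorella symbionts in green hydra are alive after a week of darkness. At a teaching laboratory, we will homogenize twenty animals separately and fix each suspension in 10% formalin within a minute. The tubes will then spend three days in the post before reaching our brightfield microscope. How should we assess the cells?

Most people would worry about algae dying in transit, but yours will be fixed before they leave.

What interests me is that you must read a property after a step that seems bound to abolish it. Measurements often need only one resistant feature. Collagen IV, for example, still gives a strong mass spectrometry signal after collagenase digestion, probably because its ends escape the enzyme. Your algae might similarly remain able to shut out dye. Dismissing that possibility and counting intact cells would probably understate the deaths caused by darkness.

Coral symbionts fixed alive in 10% formalin reportedly stay unstained by trypan blue, while previously dead ones turn blue. The reason is unknown, and Chlorella may differ. First fix healthy and heat-killed hydra algae, plus known mixtures, and hold them for three days. Stain with 0.16% trypan blue for five minutes. If healthy cells stay green, killed cells take up dye and mixtures return their proportions, score your samples that way. Report only intactness if the controls won't separate.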